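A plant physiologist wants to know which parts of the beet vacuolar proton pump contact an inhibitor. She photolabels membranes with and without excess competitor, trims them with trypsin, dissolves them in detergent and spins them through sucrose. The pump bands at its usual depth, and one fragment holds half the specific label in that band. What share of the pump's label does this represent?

At fixed shape and density, sedimentation scales as mass^(2/3). Losing a tenth of the mass slows a complex only about 7%, so a heavily labeled piece could detach unnoticed.

Let P be specific pump label in the peak and U that elsewhere. A retained fragment carrying x appears to hold x/P but actually holds x/(P + U).

Evidence for such shedding is limited, so measure U. Run every fraction and the pellet on gels, identify competable bands by mass spectrometry to exclude contaminants, and sum loading-corrected signals. Cross-check against an unfractionated digest.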